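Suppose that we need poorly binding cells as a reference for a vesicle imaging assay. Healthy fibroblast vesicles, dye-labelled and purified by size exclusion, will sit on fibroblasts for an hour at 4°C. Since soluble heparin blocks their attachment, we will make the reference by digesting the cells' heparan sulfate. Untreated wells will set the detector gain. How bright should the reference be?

Most people would worry about internalised vesicles adding to the signal, but endocytosis is negligible at 4°C.

The weaker point is that the effect of removing a molecule is being forecast from the effect of a blocker. Whatever else a blocker disturbs gets credited to its nominal target. The caspase inhibitor Z-VAD-fmk, for instance, also inhibits a staphylococcal protease that kills cells, so its protection of infected cultures may exaggerate the role of host caspases.

Heparin is more sulfated than heparan sulfate, binds more partners and may clump vesicles. It could therefore prevent attachment that owes nothing to heparan sulfate, although this explanation is unproven. The intended dim reference might be the brightest well on the plate, with saturation hiding how bright.

That reversal can't be deduced from heparin's broad binding. It is a particular finding that heparan sulfate can obstruct vesicles that heparin blocks. With fibroblasts, removing it from either cells or vesicles can raise binding about 2- to 2.5-fold. Laboratories differ, so run a pilot. Treat cells with heparinases I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C, beside a mock digest, and confirm removal by immunostaining. Set the gain on the digested sample, aiming for linear detection from 0.1 to 5 times control.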